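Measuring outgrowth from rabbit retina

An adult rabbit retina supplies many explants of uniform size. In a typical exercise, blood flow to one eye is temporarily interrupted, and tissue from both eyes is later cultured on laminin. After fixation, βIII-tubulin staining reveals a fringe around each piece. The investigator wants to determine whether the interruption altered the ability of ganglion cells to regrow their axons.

The size of the fringe is an unreliable answer, because βIII-tubulin is not confined to neurons. Some Müller cells and astrocytes express it, and ischemia promotes their movement onto the substrate. Two explants with identical axon growth can thus have different stained areas.

The remedy is to label GFAP and nuclei alongside tubulin. An observer unaware of treatment follows a line 200 µm outside the entire explant and counts the thin, continuous, tubulin-positive fibers that cross it and lack GFAP. The marker is essential because glial processes can be long and show no nucleus. Axons also grow along these processes, so overlaps require confocal sectioning, and GFAP-positive pixels should not simply be deleted. Counts from about five to eight attached explants are averaged per retina and compared within rabbits. Glial spread is reported separately as GFAP area outside the explant divided by explant area.

Support for this effect rests on limited rat work, so its size in rabbits must be judged from the co-stained images. Area remains acceptable if glia contribute negligibly in every group.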